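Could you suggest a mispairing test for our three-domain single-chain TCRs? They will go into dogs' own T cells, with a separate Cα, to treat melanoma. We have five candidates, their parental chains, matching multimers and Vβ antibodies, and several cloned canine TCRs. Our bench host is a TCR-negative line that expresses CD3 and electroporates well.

Your bench host lacks molecules that the final cells contain. Whenever rival partners are missing, an association that would normally lose can look dominant. Here, an added α would have no β to join, and the single-chain receptor no Cα, so you could discard a good candidate. That happens with mouse-constant constructs and human α chains. For canine chains it is a suspicion, which staining Vβ with and without added β will check.

Don't reject anything because a lone α brings it to the surface. Supply a nonparental, full-length β from a different Vβ family and see what persists. Next, make a CDR3α point mutant that, with Cα, keeps surface expression but loses multimer binding. Give it the intact parental α, plus β and Cα. Binding that returns means its Vα has been replaced, and that counts against a candidate. Confirm in canine T cells, with mutant plus Cα as background.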